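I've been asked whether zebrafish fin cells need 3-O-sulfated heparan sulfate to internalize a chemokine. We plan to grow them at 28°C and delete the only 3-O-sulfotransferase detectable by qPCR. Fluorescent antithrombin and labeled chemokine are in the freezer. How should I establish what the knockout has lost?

The convenient reagent recognizes part of a mixed population, and whatever such a probe can't recognize gets recorded as gone. In mouse brain, the marker S100B labels nearly all GFAP-positive astrocytes at the callosal midline but misses many farther out, so counts there run low.

Antithrombin likewise binds only some 3-O-sulfated motifs. I could overstate depletion and dismiss a real requirement.

Blank staining and undetectable transcripts can coexist with plenty of 3-O-sulfate in an HS3ST1 knockout. I can only suspect the same in fish, so I'll digest heparan sulfate from both genotypes with heparin lyases I and II and measure disaccharides and tetrasaccharides by LC-MS/MS against carbon-13 standards. Unchanged uptake will rule out a need only for the structures that vanish.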